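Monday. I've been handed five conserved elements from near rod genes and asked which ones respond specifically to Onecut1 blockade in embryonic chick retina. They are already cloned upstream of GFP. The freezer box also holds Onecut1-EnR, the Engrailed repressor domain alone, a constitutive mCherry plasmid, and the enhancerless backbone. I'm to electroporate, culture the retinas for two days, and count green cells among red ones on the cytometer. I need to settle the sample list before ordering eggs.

If I just compare fusion with EnR, I could get five significant increases and learn little. This fusion can raise unrelated enhancers about two- to fourfold, and the empty backbone is probably too quiet to show it. That range isn't well established, so I need my own estimate.

The essential addition is a bipolar-cell enhancer in the same backbone, run with both effectors. I'll check that it is countable at two days and that nothing suggests Onecut1 specifically controls it or that cell type. I'll also include rhodopsin, which should rise, and a Onecut1-dependent Thrb enhancer, which should fall.

I'll plan four retinas per combination, then repeat the whole experiment independently. For each reporter, F is the mean percent green with the fusion over the mean with EnR. My deciding number is S = F(element) / F(bipolar). An element passes only if it rises significantly and S is clearly above 1 on both occasions.

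Anything that tracks the bipolar enhancer gets written up as indistinguishable from background. Even for those that pass, I won't claim direct regulation.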